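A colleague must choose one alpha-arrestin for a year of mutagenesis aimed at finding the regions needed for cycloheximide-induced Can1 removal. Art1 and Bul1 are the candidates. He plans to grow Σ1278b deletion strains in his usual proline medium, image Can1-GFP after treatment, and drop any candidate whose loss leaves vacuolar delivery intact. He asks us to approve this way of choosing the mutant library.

A quick verdict from those images could discard Bul1, the useful candidate. Limited evidence suggests that proline-grown cells respond without Art1 or Bul1/2, whereas on ammonium without Can1 substrates the response requires Bul1/2 and Art1 is dispensable. He should compare wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant cells, with and without cycloheximide, on ammonium lacking arginine, lysine and histidine, since these substrates could bring Art1 into play. We recommend building the Bul1 library, screening it in bul1Δ bul2Δ cells under those conditions, and naming the medium in every claim about a required region.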